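Turning a process down often leaves enough of it to matter. In mouse retina, drugs intended to stop rod and cone transmission can spare part of the darkness signal, probably through incomplete receptor block. The remaining response is then easily credited to a separate photopigment.

In plant cells, an inducible gene for making growth hormone can leak enough to promote growth without inducer. Induction adds little, and the gene seems ineffective. Each experiment compares "on" with "partly on", while calling the latter "off".

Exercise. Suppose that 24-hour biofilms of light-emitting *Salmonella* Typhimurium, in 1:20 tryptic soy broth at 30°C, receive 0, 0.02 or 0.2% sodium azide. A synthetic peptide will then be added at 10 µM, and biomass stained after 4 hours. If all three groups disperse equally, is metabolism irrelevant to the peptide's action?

Solution. No group has been shown to lack the activity under test, and groups that all retain enough of it can behave alike. Azide matches the retinal drugs, and the treated biofilms match the uninduced plant cells. Both doses probably leave bacteria responsive, so the flat result could hide complete dependence on metabolism.

Suppression here requires around 6% (w/v) for 2 hours. Test 0.5–10%, measuring light output every 15 minutes, and repeat the experiment in a dose that holds it at background. Handle this potentially lethal solid in a hood, and rinse wells before any acid step. Include azide alone, which should retain biomass, and a washout group, in which metabolism-dependent dispersal should reappear.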